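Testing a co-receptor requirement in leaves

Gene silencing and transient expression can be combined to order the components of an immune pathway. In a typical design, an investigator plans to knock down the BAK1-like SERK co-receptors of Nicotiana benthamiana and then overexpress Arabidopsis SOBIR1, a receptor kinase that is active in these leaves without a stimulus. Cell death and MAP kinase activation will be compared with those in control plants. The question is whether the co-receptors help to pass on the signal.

An experienced eye notices that the silenced plant must manufacture the very receptor under test. SERK-silenced N. benthamiana accumulates less overexpressed SOBIR1 than controls do, besides showing less cell death and MAP kinase activation. This is easy to overlook, because inactivating SOBIR1's own kinase increases its abundance. The co-receptors might stabilise it, or the severely stunted plants might express introduced genes badly. In either case, the contribution of the shortage to the weaker responses is unresolved.

Begin, therefore, by measuring the receptor. Deliver GFP-tagged SOBIR1 and the expression booster P19 to both sets of plants, with each Agrobacterium culture at an OD600 of 1. Include a reference, namely an unrelated GFP-tagged membrane protein that runs at a different size. Harvest near 40 hours, immunoprecipitate from equal amounts of total protein, and blot both. The enrichment matters because SOBIR1 can be invisible in crude extract.

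A steady or increased receptor band allows the ordinary interpretation. Loss of the receptor alone is selective, although calling it destabilisation requires a transcript check. Loss of both bands suggests a general expression problem.

After either kind of loss, move to unsilenced plants, since silenced ones can supply too little receptor for phosphorylation analysis. Co-express SOBIR1 with an untagged dominant-negative Arabidopsis BAK1, either kinase-dead D416N or signalling-impaired C408Y. Run wild-type BAK1 and a neutral construct in parallel. Use an OD600 of 0.5 for each construct and 1 for P19.

Immunoprecipitate after two days. Divide the receptor's Pro-Q Diamond signal, which reports phosphorylation, by its Sypro Ruby signal, which reports protein. Express each quotient as a percentage of that without added BAK1. Equal accumulation cannot be assumed here either, so compare receptor amounts and try rebalancing the inoculum if they diverge. Score cell death after three days.

In N. benthamiana, both variants reduce cell death and phosphorylation per unit of SOBIR1 relative to wild-type BAK1. Although this does not show which kinase adds the phosphates, accept that pattern as evidence of a signalling role when receptor levels are comparable.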